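Diamide at 2 mM merely delays Bacillus subtilis in broth, yet a fifth of that can leave agar plates empty. Crowded cells probably consume the oxidant together, while scattered ones face constant resupply. Any calibration has its original conditions built in.

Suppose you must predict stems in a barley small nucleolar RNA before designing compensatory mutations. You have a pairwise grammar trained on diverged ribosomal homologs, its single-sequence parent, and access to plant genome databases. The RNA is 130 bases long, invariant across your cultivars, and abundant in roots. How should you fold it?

Pairing two cultivars would move a rule outside its calibration, where it would go on assuming the old conditions.

| Role | Diamide | Folding |
|---|---|---|
| Calibrated on | Broth | Diverged homologs |
| Applied to | Agar | Identical sequences |
| Probable assumption | Cells clear the oxidant | Conservation marks pairing |
| Overpredicted | Growth | Base pairs |

You might end up mutating stems that don't exist.

On identical inputs, such a grammar can predict extra pairs, leaving sensitivity unchanged and precision about 7–10 points below single-sequence folding. This is untested for small nucleolar RNAs, so fold known examples alone, against themselves and against homologs, scoring both measures. For your target, seek a partner of 55–80% identity. If only identical ones exist, fold it alone.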